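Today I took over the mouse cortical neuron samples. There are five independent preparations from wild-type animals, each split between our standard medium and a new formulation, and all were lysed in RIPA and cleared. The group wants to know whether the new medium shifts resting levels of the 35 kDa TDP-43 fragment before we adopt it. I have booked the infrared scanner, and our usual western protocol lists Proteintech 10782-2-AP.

An answer of "no difference" is worthless unless I can see the fragment in standard medium. Our usual antibody can give a handsome full-length band while missing the resting fragment, regardless of immunogen overlap. Even a loss of more than half, the sort GSK3 inhibition can produce, could slip past me.

So Abcam ab57105 is my first candidate. Experience in other labs is uneven, and I cannot assume it suits mouse neurons. I will check species reactivity and pilot both antibodies, with a knockdown lane if possible. The control fragment must be bright enough to quantify after falling by over half. If it is missing, I will question the antibody before the biology.

I will use a 4–12% gel, wet transfer to PVDF, primary at 1:1,000 overnight at 4°C, and near-infrared anti-mouse detection. Each band needs an unsaturated measurement with local background removed and no bleed from its neighbour. I will compare full-length/loading control, fragment/loading control and fragment/full-length with standard medium, and limit my conclusion to soluble protein.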